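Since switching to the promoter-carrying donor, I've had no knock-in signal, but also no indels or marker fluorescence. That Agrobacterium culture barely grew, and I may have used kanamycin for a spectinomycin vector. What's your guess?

My guess is the antibiotic. Kanamycin would suppress Agrobacterium carrying a spectinomycin vector, and whatever grew may have been unhealthy or lacked the plasmid. Losing marker fluorescence and indels together points to failed delivery, so you haven't really tested the new donor yet.

Check the map for the bacterial resistance gene, since a kanamycin marker inside the T-DNA is usually for plant selection. Then streak your glycerol stock or original colony on spectinomycin at 50 to 100 µg/mL and, separately, kanamycin at 50 µg/mL, both with your strain's usual antibiotics. Growth only on spectinomycin after two or three days at 28°C all but settles it. If the original transformation plate also contained kanamycin, or neither streak grows, retransform from verified plasmid.

Discard the weak culture, confirm a fresh colony by PCR, and grow it with spectinomycin. Repeat the experiment with your previous working construct alongside, and check fluorescence at two to three days before spending anything on knock-in assays.

If a healthy culture still gives no fluorescence while the old construct works, sequence the whole new plasmid for a deletion or rearrangement, ideally after recovering it from Agrobacterium. If both fail, look at the shared plants, buffer and acetosyringone.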